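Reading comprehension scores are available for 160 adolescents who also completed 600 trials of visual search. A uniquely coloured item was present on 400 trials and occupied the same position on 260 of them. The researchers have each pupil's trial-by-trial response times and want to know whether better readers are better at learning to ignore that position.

Let a pupil's baseline time be b, the distractor's cost c, and the proportion removed by learning k. Mean correct times are then b without distractors, b + c at rare positions, and b + c(1 − k) at the frequent position, each plus noise.

Rare minus frequent gives S ≈ kc, so the obvious learning score also measures capture. Rare minus absent gives C ≈ c. To relate S to reading, Y, at equal capture, calculate

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Both subtractions contain the rare-position error, so give each its own rare-position trials. Noise in C still leaves some confounding, which makes a joint hierarchical model preferable.

Next, a split-half covariance sums products of deviations, so a few pupils extreme in both halves can dominate it. Flag odd–even score pairs whose squared minimum covariance determinant distance exceeds 13.8. With and without those pupils, report reliability, corrected by 2r/(1+r), and the raw and partial correlations with intervals.

Only an association surviving adjustment and exclusion points specifically to learning. If reliability approaches zero, a null settles nothing.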